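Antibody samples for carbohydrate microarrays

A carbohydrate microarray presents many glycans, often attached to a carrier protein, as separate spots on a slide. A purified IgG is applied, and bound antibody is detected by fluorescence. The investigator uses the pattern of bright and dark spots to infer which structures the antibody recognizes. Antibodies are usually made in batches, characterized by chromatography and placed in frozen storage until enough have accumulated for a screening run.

Supplement IgG with 0.2 M trehalose or 1% bovine serum albumin (BSA) before it is first frozen, and use the array to assess its condition. The recipes are one part 1 M trehalose to four parts sample, or one part 10% BSA to nine. Determine protein concentration beforehand, and thaw each aliquot only once.

Additive-free buffer appears to be the cleaner choice, but it leaves the protein exposed to freezing injury. An injured antibody can gain reactivity toward a small subset of spots, imitating true specificity, and this tends to worsen with each cycle. Analytical size-exclusion chromatography can remain essentially unchanged throughout.

The more informative test is binding to features that attract damaged IgG. Dinitrophenylated BSA and a Kdo trisaccharide are examples, and comparing fresh with intentionally stressed control antibody reveals those on any given platform. A profile limited to these features should be treated as unconfirmed.

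Protection is poorly documented for long storage, other buffers and other isotypes. In those cases, profile an unfrozen portion early and compare stored material against it.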